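A hurried reader of an optical eye scan may call a dark gap a detachment because it appears in every viewing plane. But collagen can shift light into a polarization that the instrument doesn't detect, darkening intact tissue in all planes alike. Observations made through one channel repeat that channel's mistakes.

Consider a case from cell biology.

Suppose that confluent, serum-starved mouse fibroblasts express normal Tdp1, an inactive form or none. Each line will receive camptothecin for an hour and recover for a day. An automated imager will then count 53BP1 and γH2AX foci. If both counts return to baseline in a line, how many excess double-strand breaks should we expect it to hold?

The counts are our two viewing planes, and damage signalling is their single channel. Just as darkness need not mean missing tissue, an empty nucleus need not mean mended DNA. Answering "none" could therefore pass the worst mutant as proficient.

Inactive TDP1 can leave breaks behind while both markers fade, reversing its rank against another mutant. Weak signalling is a possible explanation, and whether these fibroblasts behave that way needs testing.

The answer must come from neutral comets on all three lines, particularly any without foci. In three independent experiments, subtract the vehicle mean tail moment from the treated value at washout and at 24 hours. Rank by the 24-hour excess, and divide it by the washout excess to obtain the fraction remaining.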